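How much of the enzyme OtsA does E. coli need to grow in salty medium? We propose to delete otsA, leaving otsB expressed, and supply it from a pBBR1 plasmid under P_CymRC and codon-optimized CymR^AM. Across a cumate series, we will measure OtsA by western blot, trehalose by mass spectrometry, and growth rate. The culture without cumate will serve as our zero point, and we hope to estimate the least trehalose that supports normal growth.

Restore Ser110 and Ala171 in the repressor before collecting data, keeping P_CymRC and the codon-optimized gene. The reason follows from how each measurement arises.

At cumate concentration c, the amount of enzyme is

E(c) = L + A × f(c),

where L is uninduced expression, A is the inducible increase, and f rises from zero to one. The trehalose signal is

T(c) = B + g(E(c)),

where B is the signal without enzyme and g describes how product depends on enzyme.

Your proposed zero is therefore B + g(L). Subtracting it removes real trehalose, which the cells still use, and understates their requirement. If L already supports normal growth, the threshold lies below every point you can sample. If f rises steeply at low doses, few points will fall in the transition.

The evolved substitutions S110G and A171V worsen both problems: they raise L and together narrow the titration range. Reversing both widens the range and brings leak below that of either the evolved or the canonical circuit. L remains above zero, so B needs its own measurement.

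1. Put the reverted otsA plasmid into the deletion strain. Put the empty reverted circuit into the same strain as the enzyme-free control.
2. Grow triplicates with ethanol alone and 2.5 to 200 µM cumate, matching ethanol volumes.
3. Measure trehalose per unit biomass, taking B from the enzyme-free control. Judge the off state by T(0) − B, since enzyme too scarce for a blot can still make product.
4. Measure growth for the empty circuit and a circuit-free backbone, each with and without cumate, to separate circuit and inducer effects from those of OtsA.
5. Plot growth rate against T(c) − B, including the enzyme-free point.

If uninduced cells already grow normally, report their trehalose level as an upper bound on the requirement. Otherwise, read the requirement where growth reaches its plateau.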